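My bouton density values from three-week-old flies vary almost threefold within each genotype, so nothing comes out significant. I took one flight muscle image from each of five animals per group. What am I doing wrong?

Most likely you are undersampling. Innervation is uneven across a flight muscle, so one image mostly reflects where you happened to look, and five animals can then reveal only a very large effect.

The causes worth checking, likeliest first, are these:

- The fields differ in position or depth. Choose the same identified dorsal longitudinal muscle fiber in each fly, and take four to six stacks at preset positions. Use the same thickness, for example 10 µm in 0.5 µm steps, and pick fields in the phalloidin channel so that the boutons don't influence you.
- Staining or dissection varies. Antibodies penetrate this muscle poorly, so dim preps and deep slices give low counts. Bisect cleanly, use 0.3% Triton, incubate in primary for one or two nights at 4°C, and image just below any cut damage. Process all genotypes together.
- The counting is inconsistent. These boutons are small and hard to delimit with HRP alone. Score blind with a fixed rule, and divide by the muscle volume actually sampled. If you divide by neurite length, report raw counts too, since elongation alone lowers density. If scoring remains difficult, count Brp puncta instead.
- The flies really differ. Use one sex and keep rearing density and temperature constant.

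The quickest way to tell these apart is to go back to your slides and image five fields in each of three flies, then recount a few images blind. If fields within a fly vary nearly threefold, sampling is the problem. If whole flies differ and the low ones are dim, suspect staining. If your recounts differ by more than about 10%, fix the scoring first.

For the next experiment, aim for 10 to 12 flies per genotype from at least two independent crosses, and average the fields to give one value per fly. With a standard deviation between flies of 25% of the mean, 12 per group gives about 80% power to detect a 30% difference. Adding a group of young flies will show whether any difference develops with age. If you are looking for synaptic decline, also score the fraction of HRP-defined boutons that retain Synapsin and dPak. Neurite length is a poor substitute, because these arbors can hold their length or grow while losing synaptic markers.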